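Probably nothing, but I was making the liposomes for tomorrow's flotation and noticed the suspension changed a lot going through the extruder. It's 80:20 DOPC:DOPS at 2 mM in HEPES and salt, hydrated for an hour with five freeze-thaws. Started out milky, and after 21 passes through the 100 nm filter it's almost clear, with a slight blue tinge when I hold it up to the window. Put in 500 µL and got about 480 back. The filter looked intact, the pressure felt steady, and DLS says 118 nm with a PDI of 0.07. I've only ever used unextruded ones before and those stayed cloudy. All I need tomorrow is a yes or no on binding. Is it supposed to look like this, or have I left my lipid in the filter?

Yes, that's exactly how it should look. Unextruded liposomes are milky because they're large and multilayered, whereas vesicles around 100 nm scatter much less light, and mostly at the blue end. A size of 118 nm with a PDI of 0.07 is an excellent prep, and losing 20 µL is normal dead volume. DOPC and DOPS are both fluid at room temperature and pass through easily, so with steady pressure and an intact filter there's no reason to suspect a meaningful loss. For a yes or no on binding, just treat them as 2 mM.

Keep them at 4°C overnight, capped and in the dark, and don't freeze them, as that would undo the sizing. Make tomorrow's gradient solutions in the same HEPES and salt, and leave out calcium unless your protein needs it, because it can aggregate PS vesicles.

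The one practical difference is that the floated band will be much harder to see than you're used to, and may be invisible. Collect the top fraction by volume, including the uppermost interface, and take the same amount from every tube. Run a protein-only tube alongside so you know that anything at the top got there on liposomes. If your protein shows up in the top fraction only with lipid present, you have your yes.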